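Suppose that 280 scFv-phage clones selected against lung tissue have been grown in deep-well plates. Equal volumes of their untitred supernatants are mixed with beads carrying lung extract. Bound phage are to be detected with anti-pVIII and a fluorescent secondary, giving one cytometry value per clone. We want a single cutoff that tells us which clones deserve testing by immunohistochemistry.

Write fluorescence roughly as F = a(S + N), where S counts specifically bound phage, N counts stuck phage, and a is label per phage. N rises with titre. Washing first keeps a high, so productive nonbinders can cross the cutoff. Steady background requires a to fall as N rises, which free phage should achieve by absorbing antibody. Therefore add anti-pVIII (1 µg/mL) to the unwashed mixture, and wash only after an hour's staining. This mechanism is unproven, so compare both orders across scFv-free phage dilutions and, if possible, confirm that a known binder remains detectable.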